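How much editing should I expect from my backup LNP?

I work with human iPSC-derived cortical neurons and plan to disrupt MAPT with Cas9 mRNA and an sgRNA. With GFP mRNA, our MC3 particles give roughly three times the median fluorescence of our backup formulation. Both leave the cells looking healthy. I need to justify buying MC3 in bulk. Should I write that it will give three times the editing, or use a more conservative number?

Put Cas9 mRNA and your sgRNA into both formulations and measure indels before quoting any number. Even "at least as good" is unsupported, because the backup could edit substantially better. GFP tracks a single short RNA, while cutting requires a long mRNA and a guide to function together. That change of cargo can outweigh a gap as large as yours. Discounting the ratio for saturation would still assume you knew the winner.

Mix the mRNA and chemically modified guide 1:1 by mass. Give 20,000 neurons 125 ng total RNA in 100 µL, include a reduced dose, and use three or more wells per condition. Wait about two weeks to sequence, since early harvests can understate neuronal editing.

The figure for your request is the mean indel fraction with MC3 divided by that with the backup, at equal dose and time. Report viability beside it, and verify it with fresh particles and another differentiation.

Evidence on how common reversals are is thin, so don't assume that dimmer means better either.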